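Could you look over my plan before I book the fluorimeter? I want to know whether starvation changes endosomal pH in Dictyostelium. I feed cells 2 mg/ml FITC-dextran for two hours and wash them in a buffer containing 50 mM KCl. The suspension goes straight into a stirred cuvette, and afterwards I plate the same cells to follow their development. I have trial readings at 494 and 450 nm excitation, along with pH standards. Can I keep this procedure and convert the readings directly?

Yes, keep your procedure and calibrate as usual. That much KCl would be a concern if you were isolating the vesicles. Once released into cold buffer without ATP, they can clump and lose acidity above roughly 25 mM monovalent ions, probably by exchanging protons for external cations. Isolation therefore calls for low-salt HEPES/Tris with about 210 mM sucrose. Laboratories differ on this effect, so check it with a salt series if you ever fractionate.

Your cells go on to develop, so they are intact during the reading. Their endosomes remain in cytosol, with ATP supplying the pumps, and never undergo isolation.

1. Wash fed and starved cells identically, and read them at the same interval after loading.
2. Record emission at 518 nm, subtracting the signal from unlabelled cells at each excitation wavelength.
3. Divide the 494 nm signal by the 450 nm signal and interpolate on your standard curve.
4. Read a cell-free supernatant to check for leftover external dye.

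Then compare the two conditions across independent cultures.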